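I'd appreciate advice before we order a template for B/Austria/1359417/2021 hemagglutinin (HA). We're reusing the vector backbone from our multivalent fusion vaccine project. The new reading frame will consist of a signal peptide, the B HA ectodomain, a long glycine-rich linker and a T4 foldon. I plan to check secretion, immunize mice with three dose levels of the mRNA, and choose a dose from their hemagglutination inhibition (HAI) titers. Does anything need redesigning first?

Nothing in that description calls for a redesign. B HA can give weak HAI titers in mice when it follows another antigen within a foldon-linked chain. Your reading frame contains only one antigen, directly behind its signal peptide. The foldon at its C-terminus is a conventional trimerization domain, and the backbone's earlier use adds nothing to the protein. There is no antigen order to optimize.

Verify the template by sequencing, transcribe it, and check RNA integrity. Transfect cells to confirm that the HA is secreted, forms trimers and binds a conformation-sensitive antibody. Prepare all three doses from one lipid nanoparticle batch, and assign mice randomly to those doses or a vehicle control.

Prime on day 0, boost on day 21, and collect serum on day 35. Run HAI with matched B antigen and known positive and negative sera, then plot geometric mean titers and their confidence intervals against dose.

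Order the template as drawn, and select the lowest dose that reliably meets your titer target.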